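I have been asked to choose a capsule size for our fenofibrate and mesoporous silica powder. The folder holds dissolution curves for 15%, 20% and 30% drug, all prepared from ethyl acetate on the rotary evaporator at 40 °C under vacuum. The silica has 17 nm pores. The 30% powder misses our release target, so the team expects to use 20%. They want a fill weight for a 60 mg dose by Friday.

Answering 300 mg now could commit us to a needlessly large capsule, when 200 mg might do. Cool evaporation can leave crystals and slow release, probably because fenofibrate comes out of solution before entering the pores. Before giving up on 30%, I will remake it in a vented system at atmospheric pressure, boiling off the ethyl acetate at 77 °C. Only when no liquid shows will I dry below 10 mbar for 30 minutes. I will size the capsule after checking that powder's release and crystallinity, both fresh and stored.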